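Can making more of a labelled protein leave less to see? It can when fluorescent Cas9 is used to track messenger RNA. With strong protein expression and a single guide RNA gene, the target may be invisible, probably because Cas9 outnumbers its guides and the spare molecules add background. Restraining expression and adding guide genes improves the picture.

What carries over to other methods is that proportions matter: copies in excess of their partner can produce signal unrelated to the event of interest.

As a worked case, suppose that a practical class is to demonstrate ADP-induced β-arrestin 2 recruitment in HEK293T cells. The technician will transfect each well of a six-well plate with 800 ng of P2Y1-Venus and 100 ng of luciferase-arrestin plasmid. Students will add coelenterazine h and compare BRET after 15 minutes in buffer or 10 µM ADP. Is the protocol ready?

Again one partner greatly outnumbers the other, so whatever it does unbidden may dominate the measurement. Receptor takes the place of Cas9, arrestin that of the scarce guide, and basal BRET that of the background.

The match is imperfect, because this background is real binding. Spontaneously active P2Y1, when plentiful, gathers arrestin even in buffer. The class could see no increase and conclude that ADP does not recruit arrestin. The remedy is to cut the receptor while leaving its partner unchanged.

Beforehand, the technician should pair the same 100 ng of arrestin plasmid with 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor plasmid, making up the difference with empty vector. Each mix gets buffer, ADP or 10 µM MRS2500, an inverse agonist. At the top of the series, expect MRS2500 to lower BRET and ADP to do little. Further down, that fall fades and the ADP response appears. Give the class the mix with the largest dependable rise.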